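Read "formalin-fixed, paraffin-embedded" on a slide and you might hastily conclude that its fluorescent protein is dead, then spend two days staining with antibodies. Yet strongly expressed reporters can still glow after dewaxing, probably because a surviving fraction is enough. What we detect can be tougher than the specimen containing it.

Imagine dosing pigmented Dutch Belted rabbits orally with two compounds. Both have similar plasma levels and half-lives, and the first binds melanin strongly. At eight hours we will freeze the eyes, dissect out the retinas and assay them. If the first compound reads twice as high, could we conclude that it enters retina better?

Notice that the handling spares the analyte all chemistry, at the price of a ragged separation. Whenever damage is presumed rather than tested, we may pay such prices needlessly. The drug corresponds to our reporter, and frozen dissection to the antibody detour. But this detour also biases the answer: adhering pigment inflates the melanin binder's value, so equal penetration could look like a twofold advantage.

Unlike a fixed protein, a drug can diffuse away, so the analogy only invites a test. In pigmented rats, limited evidence indicates that 90 minutes in 10% neutral buffered formalin gives cleaner retina with little drug loss, for reasons unknown. In rabbits, that remains a suspicion. Sample fluids in place, pilot fixation from 90 minutes, and inspect the separation histologically. Before ranking the compounds, compare each one's concentration in fixed and fresh fellow eyes, leaving the back layers together.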